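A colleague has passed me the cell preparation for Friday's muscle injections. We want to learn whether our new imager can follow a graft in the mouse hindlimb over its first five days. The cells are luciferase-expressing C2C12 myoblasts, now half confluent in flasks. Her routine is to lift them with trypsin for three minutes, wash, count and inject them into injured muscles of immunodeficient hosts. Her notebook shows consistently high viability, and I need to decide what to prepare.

Is there anything here that would spoil the cells before injection? With muscle grafts, the danger comes when stem cells are freed from living tissue. The long, warm collagenase digestion activates p38 and JNK, driving resting cells towards activation and death. That calls for inhibitors from harvest onwards and a shortened digest.

These cells, however, are an established line growing in flasks. There is no muscle to digest and no resting stem cell state to preserve, and three minutes of trypsin is their normal passage. Adding kinase inhibitors would introduce a variable without a reason, so I will follow her routine.

I will keep the cultures subconfluent until Friday, rinse them, trypsinise and neutralise with serum-containing medium. After washing in PBS, I will count with trypan blue and resuspend to give each host the same number of live cells in the same volume. I will inject promptly, take a baseline image that day, and keep the luciferin dose and imaging delay constant across sessions.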